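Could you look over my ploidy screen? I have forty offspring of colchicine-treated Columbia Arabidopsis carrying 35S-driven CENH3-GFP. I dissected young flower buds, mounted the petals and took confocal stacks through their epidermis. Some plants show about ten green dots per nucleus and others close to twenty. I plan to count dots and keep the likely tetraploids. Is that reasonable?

Your nuclei come from petal epidermis, which is somatic tissue. Green dot counts from young buds become misleading when the cells are meiocytes, tetrads or young microspores, because those carry an autofluorescent dot until the mid-uninucleate stage. Spore counts therefore use late uninucleate cells and a WOX2-driven reporter. Your cells are outside that lineage, so go ahead with your 35S line.

Count through complete nuclei, choosing small, similarly sized ones and skipping dividing cells. Score several petals per plant, and compare each distribution with that of a known diploid imaged at the same settings. A peak near ten indicates a diploid, and a peak near twenty indicates a likely tetraploid. Do not subtract a background dot.

Neighboring centromeres can merge, so occasional low counts do not establish chromosome loss. Use chromosome spreads if you need an exact number for a plant you keep. Experience with dot counting varies among laboratories, so check that your known diploid reads close to ten before sorting the rest.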